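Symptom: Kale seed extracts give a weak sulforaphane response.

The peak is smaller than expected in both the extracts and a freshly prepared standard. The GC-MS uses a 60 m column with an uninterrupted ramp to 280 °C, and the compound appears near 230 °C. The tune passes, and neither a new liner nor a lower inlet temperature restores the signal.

Suspect decomposition inside the column, where sulforaphane stays hot for minutes. Run the standard in full scan and follow m/z 113 throughout. A broad hump just before sulforaphane that matches 3-butenyl isothiocyanate confirms it, whereas that product's usual early peak reveals only inlet loss. Hold the oven at 150 °C until sulforaphane has fully eluted, which may take well over 14 minutes on this column. A 225 °C inlet at 20:1 split and a 250–290 °C transfer line need no further cooling. The size of the loss is uncertain, so verify that the hump vanishes and the response improves.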